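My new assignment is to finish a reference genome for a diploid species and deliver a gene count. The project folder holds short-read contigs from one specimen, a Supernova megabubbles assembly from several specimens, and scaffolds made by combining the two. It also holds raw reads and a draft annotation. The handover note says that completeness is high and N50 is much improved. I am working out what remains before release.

Replacing the guide with one pseudo-haplotype from one individual matters most. Megabubbles writes out both haplotypes of phased regions, and a scaffolder can place them as different loci. Clean contigs offer no protection, so I should expect many or most complete BUSCOs in these scaffolds to be falsely duplicated.

I will obtain linked reads from a single specimen, export in pseudohap2 style, and keep one file. I cannot count on re-exporting the pool, since that is untested. Before using the new guide, I will check for duplicated BUSCOs, half-depth regions and excess length. If those reveal haplotigs, I will run Purge Haplotigs and check again.

The audit then has five steps.

1. I will run BUSCO on each input and intermediate to find where duplication begins. Copies that nearly always come in pairs would fit retained haplotypes.

2. I will score the annotation with one isoform per locus, because genome mode can understate the problem.

3. I will compare assembly length, omitting scaffolds below 250 bp, with a k-mer estimate from one specimen. Pooled reads can inflate that estimate, and matching flow cytometry proves little because it includes unassembled repeats.

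4. I will label BUSCOs as single-copy or duplicated in the inherited scaffolds, map raw reads to a nonredundant assembly, and compute each gene's mean depth there, with and without mapping-quality-zero alignments. The duplicated group's median divided by the single-copy group's median should be near one for artifacts and near two for real, collapsed copies. A one-sided Kolmogorov-Smirnov test will compare the distributions.

5. I will confirm that twofold differences are detectable. If the species is XY, X-linked genes should have half the autosomal depth in males and full depth in females.

Copies supported by depth will stay. After rescaffolding, I will compare output with input for added duplication, and only then count genes.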